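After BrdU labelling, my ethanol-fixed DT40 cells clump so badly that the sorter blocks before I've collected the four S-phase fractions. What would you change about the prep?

I'd change the fixation first, because most clumps form when ethanol hits a pellet or a dense suspension, and they rarely come apart afterwards. Wash the cells in cold PBS and resuspend up to 10 million completely in 2.5 ml of PBS with 1% FBS. Add 7.5 ml of ice-cold absolute ethanol dropwise while vortexing gently, then store at -20°C. Use more tubes if you need more cells.

If clumps persist, these are the next suspects:

- Dying cells release sticky DNA. Harvest DT40 below about a million per ml and above 90% viability, and handle them gently. Avoid DNase, since you need that DNA.
- Hard spins compact fixed cells. Use about 500 g for 5 minutes in a swing-out rotor, flick the pellet loose before adding liquid, and wash twice in PBS with 1% BSA and 2 mM EDTA.
- Concentrated samples reaggregate while waiting. Stain at about 2 million per ml in the same buffer with 50 µg/ml propidium iodide and 250 µg/ml RNase A for 30 minutes in the dark. Pass them through 35 to 40 µm mesh immediately before sorting, and load small aliquots.

To find the guilty step, look at a drop under the microscope before fixation, after fixation and after staining. Clumps or stringy material at the start point to the culture, tight balls after ethanol point to fixation, and late clumps point to the washes. You can rehearse this on unlabelled cells.

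At the sorter, use a 100 µm nozzle with sample agitation, and gate on DNA pulse width against area, because G1 doublets can contaminate your latest fraction. Collect all four fractions simultaneously if possible, so a blockage still leaves a matched set.

For samples already fixed, try a few gentle passes through a 25 gauge needle before filtering. If that fails, release nuclei with 0.025% pepsin in 0.01 M HCl, checking them under the microscope, then wash, stain and sort those.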